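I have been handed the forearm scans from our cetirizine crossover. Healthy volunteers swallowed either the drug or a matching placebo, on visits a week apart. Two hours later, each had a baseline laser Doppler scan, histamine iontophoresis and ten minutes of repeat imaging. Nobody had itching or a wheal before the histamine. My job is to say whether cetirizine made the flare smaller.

A flare map records every patch of skin whose blood flow has risen, whatever raised it. So what, besides the challenge, disturbed these sites?

That question matters when a pretreatment goes into the skin by needle. Even without itch or wheal, 100 µl of saline can leave about 3 cm² of flare, and 1 mg of furosemide roughly doubles it. In such a design I would need scans of drug and saline without histamine before interpreting anything. Labs disagree about these effects, so I would also check their size on our imager.

Our volunteers swallowed their dose, however. Nothing was injected into the forearm, and there is no injection flare to separate out. The ordinary paired analysis will do.

I will set each site's threshold at its baseline pixel mean plus two standard deviations, count the contiguous pixels above it around the histamine site, and multiply by pixel area. Then I will take cetirizine minus placebo for each person at matching times and report the mean difference with its confidence interval.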